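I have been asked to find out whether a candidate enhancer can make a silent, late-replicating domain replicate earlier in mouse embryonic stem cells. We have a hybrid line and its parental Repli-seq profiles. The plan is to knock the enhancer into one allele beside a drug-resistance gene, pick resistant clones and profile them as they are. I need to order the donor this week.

The marker will still be there when I measure, so its promoter is part of the experiment. My habit is mouse PGK, but even on a short resistance transcript it can advance a late domain, probably through transcriptional elongation. I would then credit the enhancer with the marker's work.

I will use human PGK, which supports selection and rarely shifts timing when its transcript is short. Maps often say only "PGK", so I must check the species by sequence. I will end the transcript with a polyA signal and aim it away from long genes, because human PGK can also advance timing when it drives one.

I need a cassette-only line at the same site, since the direct promoter comparison rests on one locus. With biological replicates, I will compute log2(early/late) per allele in 50-kb bins. The advance is (edited allele minus homolog) minus that difference in parental cells, and the control should stay within replicate variation.

Finally, I will check both lines for readthrough with nascent RNA sequencing. If the enhancer raises transcription, the cassette comes out before I claim an independent effect.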